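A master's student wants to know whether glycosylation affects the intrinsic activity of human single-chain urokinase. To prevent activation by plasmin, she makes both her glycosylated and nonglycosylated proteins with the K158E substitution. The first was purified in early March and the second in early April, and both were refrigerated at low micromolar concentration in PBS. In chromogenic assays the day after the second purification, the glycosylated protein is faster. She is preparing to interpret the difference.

The usual approach is to compare rates per mole of protein, but this assumes that both samples have remained single-chain despite their different ages.

**Question 1. Why might the older sample be faster regardless of its sugars?**

Resistance to plasmin does not make K158E uncleavable. Urokinase apparently cuts its own precursor after the glutamate, creating ordinary active enzyme. A month of refrigeration can convert on the order of a percent, whereas intrinsic activity may be a few tenths of a percent or less.

**Question 2. How should she repeat the comparison?**

Above all, she should remake both proteins and put them into PBS, pH 7.4, with 10 mM benzamidine directly after affinity purification and dialysis. For each session she concentrates an inhibited aliquot, exchanges it by size exclusion into inhibitor-free buffer, assays without delay and discards what remains. Incomplete removal depresses the rate.

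Reactions contain 100 nM protein and 50 µM S-2444 at 37 °C, with a blank and two-chain standard in parallel. The apparent active fraction is f = v/[kcat × E × S/(KM + S)], where v is the rate minus the blank, and E and S are total enzyme and substrate concentrations. She uses the standard's constants, roughly 8.5 per second and 44 µM. A fresh sample indistinguishable from the blank yields only an upper limit.

**Question 3. Which checks make the result believable?**

Size exclusion leaves full-length activated enzyme in the sample, so she runs gels each time. Fragments near 36 and 24 kDa after reduction signal activation, while those near 38 and 20 kDa without reduction signal a nonactivating cut at Lys135/Lys136.

Because lasting protection is not established, she charts f from fresh protein onward and replaces any batch that rises beyond replicate scatter, even with clean gels.

The evidence for self-activation of this mutant is also slim. She can purify a catalytic serine-to-alanine variant identically and keep it beside K158E, both without benzamidine. Cleavage of that inactive variant points to contamination. Peptides ending at Glu158 in a tryptic digest of K158E support the proposed site.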